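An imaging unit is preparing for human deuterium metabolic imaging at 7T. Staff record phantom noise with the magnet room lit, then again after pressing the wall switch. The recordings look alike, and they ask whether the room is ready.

Question 1: Does the match clear the lighting?

No. Its power supplies may stay live and contaminate both recordings.

Question 2: Which reference is missing?

They need noise recorded with the lighting breaker off. Facilities should identify it, possibly in the technical room, and approve its use with safety systems preserved.

Question 3: How should they choose the routine room state?

They should repeat all three conditions at identical settings, and isolate the breaker every session unless the wall switch is equally quiet. No typical benefit has been established.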